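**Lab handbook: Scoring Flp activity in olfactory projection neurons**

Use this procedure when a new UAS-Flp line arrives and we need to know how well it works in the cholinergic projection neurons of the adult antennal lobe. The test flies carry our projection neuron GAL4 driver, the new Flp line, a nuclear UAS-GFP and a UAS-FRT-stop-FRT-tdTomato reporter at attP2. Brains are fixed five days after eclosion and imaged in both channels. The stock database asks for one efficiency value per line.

1. Note where the reporter is inserted, because that decides how to read dark cells. A UAS reporter placed within an endogenous gene, such as Gad1, can give no signal despite GAL4 and Flp, apparently because the cell silences that gene. Ours is at attP2, a well-characterised permissive landing site, so ordinary counting is appropriate and no extra crosses are needed.
2. Identify the green nuclei before opening the red channel. This keeps bright red cells from influencing which neurons enter the denominator.
3. Score each of those neurons for tdTomato, using the same threshold throughout, so that different lines can be compared fairly.
4. Divide the number of double-positive neurons by the number of green neurons in each brain. Keep brains separate, since the fly is the unit of replication.
5. Enter the mean and spread, together with age and rearing temperature, as both can affect recombination. Read a low value in the usual way, as weak Flp activity under those conditions.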